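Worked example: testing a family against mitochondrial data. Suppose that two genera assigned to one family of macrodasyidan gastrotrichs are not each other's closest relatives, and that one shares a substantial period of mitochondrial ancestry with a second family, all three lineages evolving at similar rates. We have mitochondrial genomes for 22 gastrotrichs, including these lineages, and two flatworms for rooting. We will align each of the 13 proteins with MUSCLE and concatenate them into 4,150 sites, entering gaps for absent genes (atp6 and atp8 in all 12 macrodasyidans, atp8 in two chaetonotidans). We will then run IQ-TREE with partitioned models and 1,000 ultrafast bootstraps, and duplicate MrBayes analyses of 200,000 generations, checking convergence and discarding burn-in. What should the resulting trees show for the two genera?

I first wonder about the gaps, since the macrodasyidans differ from the other taxa in gene content as well as ancestry. Could shared absence pull lineages together? Both programs treat gaps as unknown states, so absence is not scored as a shared character. Patchy data can still bias a poorly fitting model, but both genera and the second macrodasyidan family lack the same two genes and are compared on the same eleven proteins. I estimate that atp6 and atp8 account for roughly 250 to 300 of the 4,150 sites. They would need to hold most of the relevant information to matter, whereas over 90% of the alignment remains.

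Next I consider the distant flatworms, which could attract a long branch and misplace the root. To reunite the two genera falsely, though, a bias would have to overcome the substitutions accumulated over a substantial period of shared ancestry. With similar rates in all three lineages, I see little reason for that. The 200,000 generations are on the short side, but the convergence checks should reveal whether the runs need extending.

I therefore expect both trees to separate the two genera, placing one with the second family to the exclusion of its supposed relative, probably with high ultrafast bootstrap support and posterior probability. The family as currently defined should appear non-monophyletic in the mitochondrial trees.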